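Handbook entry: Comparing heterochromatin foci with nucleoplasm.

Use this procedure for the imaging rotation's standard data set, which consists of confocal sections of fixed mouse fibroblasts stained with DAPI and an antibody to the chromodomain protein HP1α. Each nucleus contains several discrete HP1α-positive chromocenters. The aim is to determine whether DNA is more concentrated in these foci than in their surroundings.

DAPI can mislead in the Pdd1p bodies of developing Tetrahymena macronuclei, which look dim despite probably concentrating DNA. Those call for an anti-DNA antibody supported by in situ hybridization. Our samples contain mouse chromocenters, which are DAPI-bright and show no such reversal, so the ordinary DAPI comparison is appropriate.

1. Choose unsaturated sections through the middle of each nucleus, because clipped pixels reduce the measured contrast.
2. Outline the foci using HP1α, so that selection does not depend on the signal being measured.
3. Select nucleoplasm in the same section. Avoid nucleoli, because they are DNA-poor and would lower the reference.
4. Subtract cell-free background from both DAPI means, since an offset pulls the ratio toward 1.
5. Divide the focus value by the nucleoplasm value, and average within each nucleus because its foci are not independent samples.
6. Read a ratio above 1 as supporting DNA enrichment. Label it relative DAPI intensity, because the AT-rich satellite DNA also contributes to brightness.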